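Does a missing signal mean a missing protein? On a Western blot, a very hydrophobic membrane protein can vanish after warming to just 37°C in sample buffer, probably because it clumps. Other proteins remain detectable. Handling that suits most molecules can thus conceal a sensitive one.

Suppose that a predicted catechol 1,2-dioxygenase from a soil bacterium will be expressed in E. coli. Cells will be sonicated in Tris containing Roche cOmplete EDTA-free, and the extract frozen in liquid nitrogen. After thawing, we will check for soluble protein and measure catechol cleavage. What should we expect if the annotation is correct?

This plan also assumes that routine treatment is harmless.

| Blot | Enzyme test |
|---|---|
| Gentle warming | Freezing |
| Normal control bands | Normal soluble protein |
| "Not expressed" | "Misannotated" |

The rate could be falsely low. Freezing inactivates one yeast counterpart, although this bacterial enzyme may be tougher.

The table misses a chemical hazard. For unknown reasons, cOmplete EDTA-free leaves the yeast enzyme with under a tenth of its activity, so changing temperature alone may not suffice. Lyse two halves of a fresh pellet, one with cocktail and one without, and assay both promptly, unfrozen, with 0.5 mM catechol at pH 7.5. Interference should show as a higher rate without cocktail. Make this comparison before attributing inactivity to iron loading or annotation.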